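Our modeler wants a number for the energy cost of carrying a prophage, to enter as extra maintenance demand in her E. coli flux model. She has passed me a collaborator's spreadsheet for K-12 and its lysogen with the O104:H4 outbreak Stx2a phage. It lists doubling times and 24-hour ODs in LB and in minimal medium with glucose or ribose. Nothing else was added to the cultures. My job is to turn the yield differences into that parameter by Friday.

First I must find out, medium by medium, whether the missing biomass never formed or formed and then lysed. In LB this lysogen can grow normally, then drop early in stationary phase to around 10-30% of the parent's final OD, probably through spontaneous induction. Fitting maintenance to that endpoint would count dead cells as spent energy.

I will request the complete curves and calculate the fractional loss, 1 − final/peak. I also need phage and chromosomal qPCR from each exponential starter and final whole culture. Subtracting the chromosomal Ct from the phage Ct gives ΔCt, and the copy ratio rises by 2^[ΔCt(starter) − ΔCt(final)].

Any condition with falling OD and a large rise stays out of the fit. For the minimal media, I will ask whether the yield defects track the copy increases. If they do not, a separate metabolic cost is plausible, and a medium with stable OD and an unchanged ratio gives the cleanest estimate. Glucose is my best candidate, though the evidence is too limited to skip checking. Until those data arrive, I cannot give her a defensible parameter.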